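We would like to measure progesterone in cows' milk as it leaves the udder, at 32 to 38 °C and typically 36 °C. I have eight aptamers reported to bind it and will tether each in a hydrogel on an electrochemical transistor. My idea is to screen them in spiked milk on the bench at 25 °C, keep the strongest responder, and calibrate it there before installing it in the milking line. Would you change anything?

I would screen at several temperatures before discarding anything. On this type of device in buffer, a cortisol aptamer can lower the output when cool, raise it when warm, and give nothing in between while still binding in solution. My own suspicion is that temperature alters the shape of the unbound strand. Should progesterone aptamers in milk share the behavior, your screen could reject the best one or give you a backward calibration.

Test all eight at 21, 25, 30, 32, 36 and 38 °C. Note the direction, and fit a curve at each temperature that gives a response. Use titration calorimetry before declaring that a silent candidate does not bind.

For your favorite, compare 25, 32, 36 and 38 °C on one device, using progesterone-depleted milk with no dose, a mid-range dose and a near-saturating dose in triplicate. Include a nonbinding strand throughout. Stable blanks are insufficient, because one calibration requires the same specific response, in sign and size, at both doses.

If that test fails, keep the aptamer and trial a thermostatted side chamber, calibrated at a temperature where it responds well.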